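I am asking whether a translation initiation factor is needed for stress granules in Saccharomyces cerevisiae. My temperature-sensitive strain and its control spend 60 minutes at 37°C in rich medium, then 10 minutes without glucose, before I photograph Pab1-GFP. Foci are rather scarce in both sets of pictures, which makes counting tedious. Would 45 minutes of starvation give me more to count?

Sparse foci in both strains can arise because an hour at 37°C itself inhibits granule formation. Reduce the heat and keep starvation at 10 minutes, since granules may start dissolving by 30. Resuspend cells grown at 25°C in glucose medium already at 37°C, wait about 10 minutes, then withdraw glucose while keeping them warm. Alternatively, try an hour at 33°C. Support for these timings is limited, so check that your shifted control responds nearly as well as unshifted cells. Before believing a negative, verify that the factor was inactivated.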